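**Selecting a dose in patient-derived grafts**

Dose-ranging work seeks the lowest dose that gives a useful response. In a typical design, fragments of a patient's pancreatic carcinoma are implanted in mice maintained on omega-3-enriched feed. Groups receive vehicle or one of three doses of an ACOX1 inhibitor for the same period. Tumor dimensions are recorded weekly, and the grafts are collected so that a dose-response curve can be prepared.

Plot dose against living carcinoma, with volume as a supporting measure. An effective dose may leave volume unchanged because liquid, dead tissue and possibly stroma replace the cells killed. Drain and weigh each graft, then scan entire sections from at least three levels. Determine, blind, what proportion of all tissue consists of non-necrotic, pan-keratin-positive cells with intact nuclei. That proportion times drained weight is the response variable. How far volume misleads is not established, so draw both curves and see whether tissue composition explains any divergence.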